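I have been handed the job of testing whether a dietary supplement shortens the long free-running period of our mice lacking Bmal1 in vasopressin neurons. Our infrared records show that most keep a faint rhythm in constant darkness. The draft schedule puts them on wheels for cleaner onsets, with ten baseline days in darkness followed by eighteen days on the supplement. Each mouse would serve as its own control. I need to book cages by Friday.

This schedule assumes that untreated mice would stay rhythmic. On wheels, I should expect most of this line to lose their rhythm after roughly 10–20 days in darkness, despite those infrared records. That falls just after dosing begins, so I could blame the supplement for the loss and have no period left to measure.

I will use infrared sensing for the main outcome, with a concurrent group of mutants on plain diet. Any wheel arm needs its own untreated mutants and normal littermates, with motion recorded alongside running.

Everyone gets four weeks of darkness. I will run chi-square periodograms for each mouse on days 1–10 and 19–28, report the fraction rhythmic in each window, and compare periods only where a rhythm exists. Pooling all days could let early cycles hide a later collapse. I must also inspect actograms, confirm that littermates pass in both windows, and make sure mutants keep running.

Results differ between labs, and wheels are not a proven cause, so I will first pilot untreated mutants with and without them.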